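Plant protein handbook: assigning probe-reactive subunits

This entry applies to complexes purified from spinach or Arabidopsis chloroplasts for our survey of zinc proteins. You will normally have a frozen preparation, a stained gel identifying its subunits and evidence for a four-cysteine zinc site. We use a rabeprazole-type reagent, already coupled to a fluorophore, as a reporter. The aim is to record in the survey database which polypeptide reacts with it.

Always add N-ethylmaleimide (NEM) ahead of the reporter and leave it in. The reporter is held by a disulfide that uncapped thiols can break or take over. Labelling first and blocking afterwards can therefore put the wrong polypeptide in the database.

1. Thaw the sample on ice and adjust it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Exchange away any extraction reductants or chelators, since these threaten the adduct and the metal site.
2. Add 10 µL of fresh 40 mM NEM, in the same buffer, to 10 µL of sample. Stand the tube at room temperature for 10 minutes. Exposed thiols are capped, while zinc largely shields its ligands. Do not overrun, as that shielding is partial.
3. Add 10 µL of 3 µM reporter to the same tube, making 1 µM reporter and roughly 13 mM NEM. The zinc site can still react, and the remaining NEM intercepts cysteines freed as the metal is lost.
4. Time 2.5 minutes, then immediately add non-reducing sample buffer and load the gel. Brief labelling limits exchange, and reducing buffer would detach the dye.
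5. For each new complex, run 0, 1, 10 and 50 mM NEM and record the lowest concentration producing a distinct, selective band. The practice rests on limited qualitative evidence, so its value for a given plant complex needs checking.
6. Verify protection by intact mass after NEM treatment. The added mass divided by 125 Da should be close to the number of cysteines outside the zinc site.
7. Include a non-activatable thioether control and a sample treated with 2.5 mM EDTA and 1% SDS before labelling. Neither should fluoresce. Chelator alone is unreliable, and NEM treatment is expected to preserve the target signal.

Enter subunit identity only, because this much NEM may sacrifice some sites and distort occupancy. Do not use pretreatment for targets that are free cysteines or for zinc sites that alkylate easily.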